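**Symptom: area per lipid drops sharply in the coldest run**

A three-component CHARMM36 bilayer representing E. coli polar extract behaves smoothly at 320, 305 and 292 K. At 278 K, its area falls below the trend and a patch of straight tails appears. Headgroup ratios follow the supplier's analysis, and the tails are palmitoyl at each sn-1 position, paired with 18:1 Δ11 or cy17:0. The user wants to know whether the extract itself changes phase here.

**Likely cause.** The choice of lipids may have created the transition. Half of these tails are saturated, compared with a little over a third in the extract. The minor chains that help prevent close packing are also missing.

**Fix.** Recount saturated, unsaturated and cyclopropanated chains, weighting each lipid by mole fraction and counting four tails for cardiolipin. Match those shares while preserving headgroups. Then change 18:1 Δ11 to oleoyl (Δ9), since correcting saturation alone can leave ordered patches. Although non-native, oleoyl bends nearer its centre and replaces some of the lost disorder.

A suitable starting point is 72% POPE, 23% PG bearing two cy17:0 cis-9,10 tails, and 5% cardiolipin bearing two 16:0, one cy17:0 and one oleoyl. Adjust it to your batch.

**Confirm.** This fix has not worked uniformly across labs. Run the full composition alongside it at all four temperatures, replicating the coldest for microseconds. Area, thickness and trans dihedral fraction should agree in value and slope. Suspect a real transition only if the full model also orders.

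**Limit.** The repair covers structure, and should not be trusted for permeability or compressibility.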